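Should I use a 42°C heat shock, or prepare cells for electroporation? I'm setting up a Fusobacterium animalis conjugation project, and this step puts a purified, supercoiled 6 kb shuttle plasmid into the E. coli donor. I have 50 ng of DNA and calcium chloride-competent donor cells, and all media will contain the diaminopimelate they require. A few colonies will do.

People often lose this kind of donor by starving it of diaminopimelate, but your media cover that. Heat in a Fusobacterium project does give me pause, because a stress that promotes DNA transfer in one organism can be ineffective in another. In one F. animalis strain, 15 minutes at 42°C doesn't significantly improve mating, while 12% ethanol for 15 minutes, then washed out, improves it about fourfold.

That trap requires carrying a treatment beyond the cells and process for which it is established. You are transforming calcium-treated E. coli with intact plasmid, exactly the textbook use of heat shock. Choose that. Keep cells and DNA on ice for 30 minutes, give them 45 seconds at 42°C, chill for two minutes, recover for an hour in supplemented broth, and plate on selection.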